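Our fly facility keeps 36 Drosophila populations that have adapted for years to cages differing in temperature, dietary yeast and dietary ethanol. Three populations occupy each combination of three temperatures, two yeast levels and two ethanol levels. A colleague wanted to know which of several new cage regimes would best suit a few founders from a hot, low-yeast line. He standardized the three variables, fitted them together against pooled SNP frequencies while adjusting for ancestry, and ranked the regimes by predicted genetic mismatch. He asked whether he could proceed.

He can proceed with the joint fit. Such fits become unreliable when a few dozen populations are used to divide genetic effects among environmental variables that move together. The coefficients then grow noisy, and fitting each variable separately before stacking the effects can give better rankings.

Here, every combination of levels appears equally often, so temperature, yeast and ethanol are uncorrelated by design. Each effect is estimated across a balanced spread of the other two. These are also the very conditions that were imposed, with no redundant proxies among them. Splitting the model would have no such instability to cure.

The usual calculation therefore stands. He should take the coefficient matrix B from one latent factor mixed model containing all three variables, with the number of factors chosen from a genetic principal component analysis. For L SNPs and standardized differences d between the source cage and a new regime, the geometric offset is dᵀBᵀBd/L. Regimes with smaller values are the better prospects, although the values themselves are not probabilities of establishment.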